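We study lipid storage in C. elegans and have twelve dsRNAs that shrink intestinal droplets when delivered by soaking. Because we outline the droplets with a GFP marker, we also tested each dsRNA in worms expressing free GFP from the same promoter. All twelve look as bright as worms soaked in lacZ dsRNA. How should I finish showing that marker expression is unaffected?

Check that the lacZ worms are themselves normally bright. A foreign dsRNA can silence a host gene through a short match, so your hits and control could be equally dimmed.

Soak stage-matched worms in buffer alone, lacZ dsRNA, or an unrelated control dsRNA at the same dose. Compare GFP intensity per animal over independent experiments. Close agreement supports your claim. If lacZ alone is dim, replace it and repeat both assays. If both dsRNAs are equally dim, suspect dsRNA treatment generally and keep dose-matched controls. Meanwhile, report only that brightness matched lacZ.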